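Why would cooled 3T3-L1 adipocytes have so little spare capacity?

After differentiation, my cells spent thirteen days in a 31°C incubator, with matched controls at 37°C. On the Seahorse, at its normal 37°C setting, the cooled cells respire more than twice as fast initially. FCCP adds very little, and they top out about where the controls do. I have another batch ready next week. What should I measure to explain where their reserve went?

Run next week's cooled cells and controls together with the analyzer at 31°C, and run a matching plate at 37°C. You need those four conditions before concluding that any reserve was lost.

Expect the basal difference, around 2.5-fold, on both plates. The maximum is less dependable: adapted cells can outstrip controls at 31°C yet merely tie with them at 37°C. Your weak FCCP response is a warning sign, since warming seems to drive these cells almost flat out.

Give each plate about 90 minutes without CO2 at its own assay temperature. Try 1 µM FCCP and titrate for every condition. Deduct the rotenone/antimycin reading well by well, as it may be higher in adapted cells at 31°C, and express rates per unit DNA. Spare capacity is maximum minus basal. Compare groups within plates, then test the interaction of growth and assay temperatures separately for basal, maximal and spare respiration.

This behavior is documented by only one lab, so let your own plates tell you how large the hidden difference is.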